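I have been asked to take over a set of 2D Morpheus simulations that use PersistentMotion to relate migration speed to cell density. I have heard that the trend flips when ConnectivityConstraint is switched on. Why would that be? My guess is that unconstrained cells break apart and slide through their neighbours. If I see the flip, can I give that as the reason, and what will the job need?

The flip itself is something I can count on. Without the constraint these cells get faster as density increases, and with it they get slower. I will budget for both versions from the start.

My guess about the reason is likely, since penalties on area and perimeter do not force a cell's pixels to stay together. But the constraint works by refusing moves, and that might jam a crowd in its own right. The flip alone cannot tell me that fragmentation produced the speed-up.

The main job is to run every density again with connectivity enforced. I must resist adjusting anything else, and I need to see that a cell on its own still migrates under the constraint.

To learn whether cells actually split or cross, I will save frames close together and give each cell a separate colour. I will also count each cell's pieces, remembering that one wrapped around a periodic boundary can look like two while being whole.

For the measurements, I will throw away equilibration and take speed over 50 Monte Carlo steps. Then I will calculate the directional autocorrelation, the mean cosine between headings a lag τ apart, and fit φ·exp(−τ/τp) without the zero-lag point, letting the amplitude φ vary. I will look at each fit before accepting its persistence time τp.

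Any comparison with experiment needs both quantities, and local streams will not count as validation because wrong models make them too. Real cells differ: Hs578T barely responds to density, while HCC38 becomes faster and more persistent. PersistentMotion misses that gain in persistence when unconstrained, and the constraint does not rescue the match. If HCC38 is our target, I will need a suitably tuned pseudopod model with both pulling and tip adhesion.

Once the paired series are done, I will keep any speed-up that outlasts the constraint and look into explanations such as neighbour alignment. One that disappears goes into my report as dependent on the connectivity setting, with the piece counts alongside.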